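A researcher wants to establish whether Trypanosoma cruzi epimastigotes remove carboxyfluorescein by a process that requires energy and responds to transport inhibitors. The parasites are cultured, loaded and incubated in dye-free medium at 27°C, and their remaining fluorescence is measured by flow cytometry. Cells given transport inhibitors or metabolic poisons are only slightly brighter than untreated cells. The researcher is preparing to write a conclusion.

**Question 1. Do these readings show that active export is absent?**

They do not, because assaying only at the growth temperature can conceal it. With probenecid, indomethacin or azide, the share of cells retaining extra dye can be several times larger at 37°C. The likely reason is that warmer controls lose dye faster and pull away from inhibited cells, though altered loading may contribute. The most useful change is to assay at 37°C, with a parallel 27°C arm representing the insect host.

**Question 2. How should the repeat be performed?**

Follow these steps at both temperatures.

1. Prepare separate treatments in RPMI, titrating around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571, with vehicle controls. Lower doses can miss inhibition, and higher ones can be toxic.
2. For energy depletion, pretreat for 60 minutes with 40 mM azide or 1 mM iodoacetic acid in glucose-free PBS. Keep these samples and their controls in PBS throughout.
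3. Load one million cells with 5 µM carboxyfluorescein diacetate for 30 minutes, with transport inhibitor or vehicle. Save an aliquot on ice.
4. Centrifuge at 1,000 × g for 10 minutes, resuspend in prewarmed, dye-free medium with the same transport inhibitor, and incubate for 30 minutes.
5. Centrifuge again and hold in cold PBS on ice until acquisition.

**Question 3. How should the new data be judged?**

Gate at the 95th percentile of each temperature's matched control and subtract that control's positive percentage. From median fluorescence, calculate the inhibition index (treated divided by control) and the efflux index (after loading divided by after efflux). Check the saved aliquots for unequal loading, confirm viability for every treatment at 37°C, and test whether glucose raises the efflux index.

Positive findings support ABCC-like activity without naming a transporter. Warming does not help with every dye or treatment, and strains may differ, so compare the two arms directly.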